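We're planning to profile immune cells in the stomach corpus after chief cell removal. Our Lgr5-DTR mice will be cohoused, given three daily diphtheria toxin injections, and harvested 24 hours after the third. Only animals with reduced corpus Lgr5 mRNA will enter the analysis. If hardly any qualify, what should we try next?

Your entry rule trusts one marker to keep its meaning while a tissue remodels. Other populations can contribute to such a signal and exaggerate the one you care about. In cold-exposed brown fat, dendritic cells share a macrophage marker and probably inflate estimates of macrophage division.

For you, transcripts from surviving gland cells could pass for living chief cells, so you would throw out usable mice.

With this regimen, Lgr5 mRNA sometimes fails to drop despite near-complete ablation, probably because the survivors boost it. Reports conflict, so check before changing doses. Reserve fixed corpus from every mouse, stain for gastric intrinsic factor (GIF), and confirm cell loss histologically. Admit animals by their reduction in GIF-positive cells per gland against vehicle controls, starting at 80–90% and refining that cutoff in a pilot.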